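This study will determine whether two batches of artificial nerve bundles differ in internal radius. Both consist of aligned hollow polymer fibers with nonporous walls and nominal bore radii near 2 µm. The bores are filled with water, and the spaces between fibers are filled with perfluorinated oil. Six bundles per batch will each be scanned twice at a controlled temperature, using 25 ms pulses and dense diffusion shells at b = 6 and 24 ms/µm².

The primary outcome will be the standard spherical-mean radius. In nervous tissue, an increase in this quantity can reflect glial processes as well as axons, and we would test the single-compartment assumption against a spherical-variance radius. In these bundles, the surrounding oil gives no proton signal and the walls exclude water. The bores are the only source, so that comparison is not planned.

We will estimate each shell's directional mean with a Rician likelihood and normalize it to b = 0. Calling these means M₁ and M₂, we will calculate r⁴ = ln[√b₁·M₁/(√b₂·M₂)]/(κ₂ − κ₁). Each κ equals 7γ²G²δ/(48D₀), using the gyromagnetic ratio γ, that shell's gradient strength G, pulse length δ and free-water diffusivity D₀ at the scan temperature. The pulses comfortably exceed r²/D₀, which is roughly 2 ms.

Repeat scans will quantify precision and then be averaged within each bundle. Batches will be compared by Welch's t-test, with a 95% confidence interval. Any difference will be interpreted as a difference in bore radius, weighted toward the widest fibers.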